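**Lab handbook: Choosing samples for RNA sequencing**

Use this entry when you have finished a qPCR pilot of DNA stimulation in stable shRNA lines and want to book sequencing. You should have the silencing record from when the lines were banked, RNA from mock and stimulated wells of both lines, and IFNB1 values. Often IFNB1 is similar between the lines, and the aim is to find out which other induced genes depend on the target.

1. **Assay the silenced gene in every pilot sample, especially the stimulated ones.** Transfected DNA can undo some or all of a knockdown within 24 hours. Relying on the banking record could mean sequencing two lines that no longer differ in the target.
2. **Compare the lines within each treatment.** Use R = 2^−(ΔCq_shRNA − ΔCq_control), where ΔCq is target Cq minus reference Cq. R gives the fraction of transcript left.
3. **Plot all four groups against the mock control, and test the line-by-treatment interaction on ΔCq.** Recovery can occur in the shRNA line alone, so steady controls offer no reassurance.
4. **Hold the submission if stimulation pushes R toward 1.** A short list of differentially expressed genes would be uninterpretable. Prepare new samples using a knockout or a selective acute inhibitor, since neither needs RNA interference.
5. **Submit if depletion holds.** Include a protein time course where possible, because one harvest cannot describe the whole stimulation.
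6. **Record any recovery without assigning a cause.** Evidence for this behavior is sparse, and feedback, impaired silencing and transfection effects all remain possible.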